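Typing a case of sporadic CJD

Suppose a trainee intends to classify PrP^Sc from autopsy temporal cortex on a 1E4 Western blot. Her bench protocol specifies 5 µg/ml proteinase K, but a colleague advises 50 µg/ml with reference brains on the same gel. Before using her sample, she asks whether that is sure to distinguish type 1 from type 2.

Yes, provided that a band survives and the controls are correct. Her original protocol would fail because, at 5–10 µg/ml, 1E4 displays type 1 PrP^Sc at roughly 19 kDa, the position conventionally assigned to type 2. Largely protease-sensitive PrP^Sc can appear there as well. Such a blot supports no type. Above 25 µg/ml, the 21 kDa band dominates in type 1, the sensitive signal fades, and true type 2 stays at 19 kDa.

She should digest at 50 µg/ml for an hour at 37 °C and probe a companion blot with 3F4. With equal loading and exposure, her references must show 21 kDa for type 1, 19 kDa for type 2 and nothing for non-CJD brain. Otherwise she must troubleshoot before typing.

An empty patient lane does not clear the patient of prion disease. It calls for thermolysin histoblotting of frozen sections (150 µg/ml, 70 °C, one hour) with 3F4 and non-CJD tissue, which detects PrP^Sc but cannot classify it. When a 21 or 19 kDa unglycosylated band dominates, she should report the corresponding type.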